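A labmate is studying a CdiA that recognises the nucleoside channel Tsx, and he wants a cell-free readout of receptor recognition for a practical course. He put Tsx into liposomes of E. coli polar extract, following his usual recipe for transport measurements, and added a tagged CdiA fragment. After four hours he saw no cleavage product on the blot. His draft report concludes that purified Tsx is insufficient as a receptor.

That conclusion is premature, because lipids that suit a receptor's own job may not let CdiA insert. BamA folds barrels in polar extract, yet its CdiA partner cleaves detectably only in saturated C10–C14 PC. He should remake the vesicles in DMPC, the best of those, and measure cleaved/(cleaved + uncleaved) over four hours at 25 °C, with and without Tsx. For the BamA pair, background is only about a tenth, far below the signal. Whether this carries over to Tsx is unproven, so he should then compare headgroups and chain lengths, including empty vesicles for each.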